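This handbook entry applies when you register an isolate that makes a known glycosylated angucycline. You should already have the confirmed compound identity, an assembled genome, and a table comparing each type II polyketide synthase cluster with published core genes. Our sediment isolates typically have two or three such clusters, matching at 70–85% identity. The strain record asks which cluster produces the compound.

Several moderate matches arise because different pathways inherit similar core genes.

1. Use scores only to shortlist, because the producer can rank lower on every gene and lack hits to related compounds.
2. Locate the sugar pathway and glycosyltransferases by genome-wide tblastn with characterized proteins, because decorations can distinguish candidates.
3. Provisionally credit the whole molecule, backbone included, to the cluster holding those genes and a complete minimal synthase, since it needs no partner. Record ties as unresolved.
4. Check by ketosynthase knockout and complementation, because this rule has a mixed record across labs.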